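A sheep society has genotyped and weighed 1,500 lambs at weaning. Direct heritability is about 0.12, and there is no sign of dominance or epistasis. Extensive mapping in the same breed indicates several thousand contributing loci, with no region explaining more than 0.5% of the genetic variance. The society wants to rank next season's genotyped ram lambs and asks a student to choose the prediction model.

**1. When might a random forest beat GBLUP with so few, noisy records?**

It can do so when about 50 QTL control the trait, even additively. Trees concentrate on markers near the largest loci, whereas GBLUP gives all markers equal prior variance. A small reference and low heritability favour that advantage, although the evidence comes from one simulation design.

**2. Does that apply to these lambs?**

It does not, because their genetic variance is spread over thousands of small loci. QTL number largely decides the ranking: forests lose accuracy as loci are added, while GBLUP hardly changes. Low heritability alone is no reason to switch.

**3. What should the student do?**

The student should run ordinary GBLUP. This means building a genomic relationship matrix that includes the candidates, fitting flock, sex, age, litter size and maternal effects alongside the direct genetic effect, and estimating variances by REML. After checking that older lambs' records predict the youngest cohort, the student should refit with all records and rank the rams.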